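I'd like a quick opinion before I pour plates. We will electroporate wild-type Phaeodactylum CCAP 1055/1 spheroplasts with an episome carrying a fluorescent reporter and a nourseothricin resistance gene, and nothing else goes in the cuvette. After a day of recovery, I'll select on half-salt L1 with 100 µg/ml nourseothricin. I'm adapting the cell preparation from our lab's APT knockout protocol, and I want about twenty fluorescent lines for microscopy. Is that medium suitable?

A hasty answer would carry over the adenine used in APT knockout selection, and at 5 µg/ml that would inhibit the very cells you want. That supplement prevents heavy colony loss when freshly edited APT knockouts are plated on 2-fluoroadenine. Your transformants keep their APT and will meet only nourseothricin, so your medium is right as written. Pour the antibiotic plates without adenine, grow the cells at 18 °C with 16 hours of light a day, and pick colonies after about two weeks to screen for fluorescence.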